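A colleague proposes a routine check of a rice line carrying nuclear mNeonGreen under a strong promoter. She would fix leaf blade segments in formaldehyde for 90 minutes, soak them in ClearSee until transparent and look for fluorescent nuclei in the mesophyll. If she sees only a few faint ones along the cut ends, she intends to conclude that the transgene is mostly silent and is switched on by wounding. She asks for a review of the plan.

Faint nuclei confined to cut ends are what fixation and ClearSee produce in rice mesophyll that does express nuclear mNeonGreen. That picture would therefore demonstrate neither silencing nor a wound response. The same treatment keeps nuclear tdTomato, mKOκ and mTurquoise2 bright in this tissue, which makes it easy to trust for every colour.

Adjusting the fixation is a poor use of her time. Scraping followed by three hours in fixative works for mClover3 in rice leaves, but mNeonGreen remains barely detectable after scraping or a whole night of fixation.

She should take a fresh 4 cm length of blade, give its upper side two or three scrapes with a razor and put it into phosphate-buffered saline. She should then image it alive, scraped side facing the objective, after confirming that intact mesophyll remains. Expressing nuclei show clearly under these conditions. Some leaf structures fluoresce naturally, so she needs scraped wild type at matching depth and settings. My recommendation is to drop the clearing and judge the line from the live images.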